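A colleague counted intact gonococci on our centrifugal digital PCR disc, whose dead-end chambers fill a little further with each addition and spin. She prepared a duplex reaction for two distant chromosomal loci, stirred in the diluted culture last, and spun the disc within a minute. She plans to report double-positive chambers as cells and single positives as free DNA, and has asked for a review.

The loading order needs changing. PCR reagents can lyse gonococci, scattering their DNA among chambers, so cells are lost and free DNA is inflated. Her speed only shortened that exposure. She should spin in the cells alone in PCR-compatible growth medium, partly filling the chambers, then spin in mix concentrated to finish at 1x, then seal with oil. A cell that bursts now leaves both loci in one chamber. The gain over fast premixing is not established, so she should run both orders against plate counts.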